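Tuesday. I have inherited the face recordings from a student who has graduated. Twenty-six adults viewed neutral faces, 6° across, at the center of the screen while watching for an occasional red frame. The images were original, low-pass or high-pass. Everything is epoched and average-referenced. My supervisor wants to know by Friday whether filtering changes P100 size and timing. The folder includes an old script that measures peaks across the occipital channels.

A rushed table could report a tiny, oddly timed high-pass P100 that is really the edge of a trough. These small, central images can send O1, Oz and O2 negative, and the script would still hand me a maximum. Dropping Oz alone would leave two suspect channels.

So I'll plan on PO7 and PO8 across the board. First I need separate grand averages for each filter at all five sites, and maps near 100 ms, since lumping filters together could bury the dip. Not every lab sees it, so I'll look for myself and keep only consistently positive peaks' sites.

I mustn't expect high-pass to be late or weak, because reports go both ways. I'll try 60 to 140 ms, pushing the end out for all conditions if any peak lacks room. For each person, filter and electrode, I'll save the highest local maximum's amplitude and latency, check that it precedes the N170, and flag absences.

Both measures then go into repeated-measures analyses with filter and hemisphere as factors.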